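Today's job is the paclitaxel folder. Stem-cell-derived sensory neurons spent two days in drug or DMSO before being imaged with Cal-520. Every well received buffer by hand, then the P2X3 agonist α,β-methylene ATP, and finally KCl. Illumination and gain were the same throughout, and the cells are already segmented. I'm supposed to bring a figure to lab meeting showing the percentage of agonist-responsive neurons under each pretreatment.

What will I call a responder? My reflex is buffer mean plus three standard deviations, but that assumes buffer does nothing. Neurons made excitable by chemotherapy may fire when liquid lands on them. The most sensitized wells would then face the highest bar, and my figure could come out backwards. Sharing their bar with the DMSO wells would only undercount both groups.

I need a noise boundary that paclitaxel cannot move. I'll set it once, between the pooled DMSO buffer noise and clear KCl responses, provided they separate. Amplitudes will be smoothed peaks minus each addition's own baseline. Each well then gets whichever is lower, its all-cell buffer mean + 3 SD or that boundary, and agonist amplitudes above this value count.

The figure also needs a second panel showing the percentage of cells whose buffer amplitude passes the fixed boundary. Those cells could inflate my agonist count, so I'll rerun without them, although that selects the population, and propose an antagonist experiment.

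I don't know that this rule is optimal for our cultures. I'll shift the boundary both ways and look through capped wells for noisy traces.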